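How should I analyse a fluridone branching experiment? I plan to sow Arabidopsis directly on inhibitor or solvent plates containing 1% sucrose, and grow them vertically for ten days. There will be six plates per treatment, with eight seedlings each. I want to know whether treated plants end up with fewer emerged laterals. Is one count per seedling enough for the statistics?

**Best answer:** With a single count for a whole organ, I first ask whether it lumps together regions that react differently, since a gain in one can erase a loss in another. That happens when seedlings are transferred to fluridone. Root that already existed makes more laterals, subsequent growth makes fewer, and the two have to be scored apart.

But this requires a stretch of root grown before exposure. Yours germinate on the inhibitor, so there is no such stretch and no transfer boundary to score around.

Go ahead with one count per seedling. Average within each plate, since its seedlings share an environment, and compare the six treated means with the six control means. Report the difference in lateral number with its confidence interval, alongside primary root length.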